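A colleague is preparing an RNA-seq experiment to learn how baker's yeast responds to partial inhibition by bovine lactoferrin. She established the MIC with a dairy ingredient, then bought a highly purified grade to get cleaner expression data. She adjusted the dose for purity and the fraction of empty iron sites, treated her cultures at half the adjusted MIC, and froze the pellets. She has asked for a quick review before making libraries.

Hold the libraries, because these cells may barely have been inhibited. Intact lactoferrin can need about 16 times the dose of fragment-rich dairy material, even after iron removal. Her intended half MIC could be nearer one thirty-second.

She should first compare both products by SDS-PAGE at 2 and 100 μg per lane, confirming any fragments by MALDI-TOF.

Next, she should prepare untreated, depleted and loaded portions of each. Depletion takes a day of dialysis against pH 3 citrate and another against water. Loading takes two irons per protein as ferric nitrilotriacetate, followed by dialysis. After remeasuring protein and checking iron by ICP-MS, she should determine all MICs together, up to 1,024 μg/ml.

Differences within a product reflect iron treatment, while differences beyond twofold between depleted products point to source. Loss of activity on loading would not validate her conversion, since potent powders also show it.

Fragments are the likely cause of such gaps, though that is unproven. She should dose fresh cultures from the purified grade's measured MIC if it differs from her estimate.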